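An empty ring around a meropenem disk at 20 hours would have persuaded me that no bacteria there could grow. According to my reading, strains making OXA-48-like enzymes, which degrade the antibiotic, can produce colonies in that ring by 40 hours. The survivors are simply slow to show.

What I take from this is that "never" can't be read from an observation that stops when the ordinary cases have finished. Now for my own job.

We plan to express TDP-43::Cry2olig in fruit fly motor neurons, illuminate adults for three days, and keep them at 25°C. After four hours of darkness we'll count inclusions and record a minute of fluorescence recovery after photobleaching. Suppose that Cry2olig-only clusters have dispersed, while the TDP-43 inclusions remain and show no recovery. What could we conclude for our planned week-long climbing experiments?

My observation would end just when the fast case was done. Four hours is my overnight plate, and dissolution would be my late colony. The bleaching adds little, because a minute can't reveal material leaving over hours. I could overestimate the lifetime badly, then attribute a week's climbing scores to inclusions that vanished on the first night.

So I could claim only that they are present and immobile at four hours. In worm neurons, these inclusions can stay immobile through six dark hours and still dissolve at about twelve, the signal eventually returning mainly to nuclei. Findings differ among labs, and for flies this is only a suspicion. I'll check separate cohorts at 0, 1, 6, 12, 16 and 24 hours, continuing through the week if inclusions remain, with unilluminated and Cry2olig-only controls. Climbing tests that require inclusions will go where counts remain near their starting level, and any after clearance will be labelled recovery experiments.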